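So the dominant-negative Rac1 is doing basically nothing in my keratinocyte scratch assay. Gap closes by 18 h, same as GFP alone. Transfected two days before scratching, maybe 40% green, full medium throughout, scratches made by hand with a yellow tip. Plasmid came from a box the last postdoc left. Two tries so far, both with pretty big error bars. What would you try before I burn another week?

I suspect the untransfected 60% are closing the gap for you. Even a perfect dominant negative could be hidden in that mixture, especially with proliferation and variable scratches on top.

Before repeating, look at any fluorescence images you have. If green cells reach the wound in the GFP control but lag behind with the mutant, the construct is probably working. Also send the plasmid for whole-plasmid sequencing now, to confirm T17N, the promoter and the reading frame, since an inherited tube could easily be wild type.

If it checks out, I'd change these things, in order:

- Measure the expressing cells. Track 30 to 50 green cells per condition at the edge, imaging every 10 to 15 minutes, with their non-green neighbours as internal controls. Without time-lapse, compare the green fraction at the front with that further back.
- Read earlier. Image the same marked positions at 0, 4, 8 and 12 hours, because complete closure at 18 hours can hide a delay. Try scratching 24 hours after transfection, provided the sheet is confluent.
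- Limit proliferation. Give mitomycin C at about 10 µg/ml for two hours and wash before scratching, or reduce serum or growth supplements while checking that controls still move.
- Tighten up the wounds. Use culture inserts, or guide the tip with a ruler, and normalise each field to its own starting area. Aim for three wells per condition with several fields each.

Include a Rac inhibitor such as EHT 1864 at around 10 to 25 µM, watching for toxicity. If it slows closure while the green cells move normally, suspect weak expression and check by Rac1 western, where a GFP fusion should run near 48 kDa. If neither works, confirm inhibition with a Rac-GTP pulldown before concluding that Rac is dispensable.

If you need a whole-wound readout, move to sorted cells, inducible lentivirus or Rac1 siRNA, so that most of the monolayer is affected.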